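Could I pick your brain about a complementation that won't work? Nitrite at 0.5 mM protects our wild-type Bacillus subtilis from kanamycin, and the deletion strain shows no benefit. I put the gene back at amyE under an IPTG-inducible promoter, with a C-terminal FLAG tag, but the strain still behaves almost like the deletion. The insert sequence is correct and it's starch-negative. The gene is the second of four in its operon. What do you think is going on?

My best bet is that the deletion is polar, so the strain also lacks one or both downstream products and restoring gene two can't rescue it. That's especially likely if a resistance cassette is still in place. Next I'd suspect that the FLAG tag interferes with the protein, then that expression is wrong, and finally that the deletion strain carries a second mutation.

Two quick tests will sort most of this out. Run RT-qPCR on genes three and four in the wild type and the deletion, and do an anti-FLAG blot on the complemented strain at 0, 0.01, 0.1 and 1 mM IPTG. Assay protection at those same levels, since too much protein can fail as well as too little. Induce for several generations before adding nitrite, and keep IPTG present throughout.

If the downstream transcripts are low, make a markerless in-frame deletion, sparing the last few codons and any overlapping ribosome binding site. If yours is a BKE or BKK strain, Cre will remove the cassette. Supplying genes two to four together at amyE also tests this, and comparing it with three and four alone tells you whether gene two matters at all.

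If the transcripts are normal and the blot shows protein, try the untagged gene. I'd start building that now anyway. If there's no band, check that the construct has a good Bacillus ribosome binding site about seven to nine bases before the start codon, because some integration vectors don't supply one. The operon's own promoter or the stronger hyperspank promoter may also help.

Should none of that work, move the deletion into fresh wild type and test several transformants, then repair the gene at its native locus. Check the marker too, because a kanamycin cassette would make the whole comparison misleading, and you'd need to remove it first.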